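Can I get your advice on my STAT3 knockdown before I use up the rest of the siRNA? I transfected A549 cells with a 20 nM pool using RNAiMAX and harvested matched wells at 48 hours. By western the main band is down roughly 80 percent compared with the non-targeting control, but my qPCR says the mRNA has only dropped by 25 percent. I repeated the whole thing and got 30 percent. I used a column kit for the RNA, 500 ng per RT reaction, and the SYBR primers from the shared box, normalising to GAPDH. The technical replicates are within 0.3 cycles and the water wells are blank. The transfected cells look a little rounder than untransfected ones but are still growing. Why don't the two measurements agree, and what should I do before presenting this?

Your knockdown is probably real, and I suspect the qPCR is underreporting it. You can check without using any more siRNA.

Start with the shared primers. They may amplify something besides STAT3, or detect a fragment that lingers after the siRNA cuts the transcript. Run Primer-BLAST, map them against the pool's target sites, and look for a single melt peak and a product of the right size. Then retest your cDNA with two new exon-spanning pairs, ideally one flanking a target site, confirming 90 to 110 percent efficiency.

Next is genomic DNA, which columns carry over and water blanks cannot reveal. Put no-RT controls on the same plate, and DNase-treat if they come up within about five cycles of your samples. Add a second reference such as RPLP0 or TBP too, because a fall in GAPDH would mask knockdown.

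If validated primers still show 25 to 30 percent, blot the control lysate at 100, 50, 25 and 12.5 percent beside the knockdown, since westerns can exaggerate a drop. If both results hold, harvest at 24 hours, as mRNA can recover before protein.

Mild rounding is common with transfection, so judge it against the non-targeting wells. For now, present the western as roughly 80 percent protein knockdown and say that the qPCR is being validated.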